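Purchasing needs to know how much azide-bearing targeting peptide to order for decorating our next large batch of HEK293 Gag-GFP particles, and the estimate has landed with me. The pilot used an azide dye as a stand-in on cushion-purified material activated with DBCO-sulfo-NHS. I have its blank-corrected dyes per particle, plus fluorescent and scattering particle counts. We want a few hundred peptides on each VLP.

Before ordering, I need evidence that those attachment sites are on VLPs. Co-purified vesicles can dominate amine labelling despite budding from the same cells, so we might be paying to decorate them.

My counts give their fraction, f = 1 − fluorescent/total. I'll repeat the pilot on mock-transfection vesicles, matching their concentration and culture history, and multiply their dye load by f. If that accounts for the pilot average, and two-colour imaging finds few dye-positive Gag spots, I'll hold the order. We should then consider displaying the peptide genetically or using vesicles as the carrier.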